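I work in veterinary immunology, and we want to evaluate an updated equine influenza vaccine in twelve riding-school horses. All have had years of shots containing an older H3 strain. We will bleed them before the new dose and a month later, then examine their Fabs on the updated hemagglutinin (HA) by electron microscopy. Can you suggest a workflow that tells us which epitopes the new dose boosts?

Include the HA from their old vaccine. In humans vaccinated with H2, Fabs can appear at a new site on previously encountered H1 while remaining undetected on H2. That comes from a lone epitope in a lone donor. Whether it extends to horses or drifted strains is unsettled, so treat a miss on your updated HA as possible.

1. Digest IgG from both bleeds with papain.
2. Incubate 500 μg of each digest with 10 μg of each HA, separately, for 16–20 hours at room temperature.
3. Purify by size exclusion, apply at about 20 μg/mL, and stain with 2% uranyl formate.
4. Classify 100,000–400,000 particles in 2D and 3D, and compare bleeds within each HA.
5. Follow up any site emerging only on the old HA with quantitative competition on that HA, because visibility alone does not establish a rise.

This doubles your complexes, but one horse with no extra sites is too little reason to stop. Start with four complexes each from several horses, and record sites missing on the updated HA as undetected, without calling them unboosted.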